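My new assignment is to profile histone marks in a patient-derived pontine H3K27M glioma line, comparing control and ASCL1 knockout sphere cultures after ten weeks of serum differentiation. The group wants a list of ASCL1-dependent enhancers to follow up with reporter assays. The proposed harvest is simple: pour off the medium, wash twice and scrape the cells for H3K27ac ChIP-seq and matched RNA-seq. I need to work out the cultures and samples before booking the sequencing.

Pouring off the medium could discard the very cells I need. In DIPG-XIII, controls attach, pass through two to three weeks of increased death and then regrow floating spheres, which ASCL1 knockouts fail to do. By ten weeks, the attached controls have almost no ASCL1 and express much the same genes as knockouts. If our line behaves that way, scraping alone would compare two populations that both lack ASCL1, and I could miss many of the enhancers.

I'll begin with a small run, playing safe with cells that have no serum history. Each T25 gets 1 million dissociated cells in high-glucose DMEM/F-12 with 10% fetal bovine serum, and stem-medium partners will show any general growth problem. I'll spin down and return floating cells at feeds, look weekly and persist through the dying phase. At weeks four to five, I'll average ten random 4x fields and multiply by flask area over field area. Controls with no spheres by week ten would send me to a different assay.

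At harvest, I'll collect spheres first and scrape afterwards. That should give three samples: control spheres, attached controls and attached knockouts. I'll measure ASCL1 in each before making libraries.

I'll also replate some attached cells in stem medium. Attached DIPG-XIII controls restart quickly there while knockouts lag or never recover, so similar profiles would not establish that the cells are equivalent.

If knockout spheres are absent, their progenitors could have differentiated, died or stayed alive without dividing, and the count favours none of these. A peak found only in control spheres could therefore mark a cell population missing from the knockout, without being a direct ASCL1 target. Restoring guide-resistant ASCL1 will check specificity, even if recovery is only partial.

I'll rewrite the harvest to keep the fractions apart, and book sequencing once the small run shows that I can collect enough spheres.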